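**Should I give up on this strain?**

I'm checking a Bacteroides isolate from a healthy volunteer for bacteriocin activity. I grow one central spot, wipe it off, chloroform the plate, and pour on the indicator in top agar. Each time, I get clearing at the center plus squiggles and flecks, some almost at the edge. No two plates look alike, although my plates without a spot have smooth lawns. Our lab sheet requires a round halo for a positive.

Keep it. Recurring inhibition from a lone isolate, with intact control lawns, points to real activity. Peptides that diffuse badly can linger on the surface and seem to get dragged around as you pour, leaving squiggles and remote flecks. A rule requiring round halos would miss them.

Score it as inhibitory without treating the distance as potency. The dragging explanation is unproven, so pour duplicates from opposite sides and see whether the streaks follow. Continue using one isolate per plate, since those flecks could make an inactive neighbor look positive.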